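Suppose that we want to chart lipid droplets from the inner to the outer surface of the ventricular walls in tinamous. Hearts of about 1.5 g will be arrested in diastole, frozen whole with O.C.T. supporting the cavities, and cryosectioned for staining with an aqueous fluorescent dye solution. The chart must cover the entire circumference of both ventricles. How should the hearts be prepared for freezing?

Lipid work usually raises fears of extraction by solvents, but frozen sections and an aqueous stain avoid that difficulty.

The less familiar issue is that the support goes inside the specimen as a liquid and hardens there. A material that is largely water occupies more space once frozen, while the tissue enclosing it becomes less extensible. Beyond some volume, the intended support can break what it was meant to hold.

In a bird heart, the vulnerable boundary is the thin right free wall. A split would interrupt the circumference and create new edges, which might be taken for the inner or outer surface. Droplets would then be assigned to the wrong depth, or that sector would be lost altogether.

This reasoning warns against generosity, but the amount must come from experience. Physiological volumes are too large: even one predicted stroke volume can rupture the right wall during freezing, probably by the mechanism described. Half a stroke volume keeps the chambers distinct and the wall continuous, although it has not been shown to be the best fraction.

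Weigh each heart and estimate stroke volume as 0.175 × M^1.05 mL, with M in grams. For 1.5 g, half comes to about 0.13 mL per ventricle. Inject that amount, remove any overshoot, and align the heart on its long axis. Freeze and cut a few spares first, reducing the fraction if the right wall splits, and then hold it constant across the series.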